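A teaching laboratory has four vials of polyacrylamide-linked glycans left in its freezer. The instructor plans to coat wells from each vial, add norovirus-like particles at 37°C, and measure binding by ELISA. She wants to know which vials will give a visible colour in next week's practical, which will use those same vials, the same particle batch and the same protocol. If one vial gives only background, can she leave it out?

She can, and the reason follows from how the colour arises.

First, colour reflects the particles left in a well after washing. Second, their retention depends on recognition of the sugar, together with its presentation, the amount of intact conjugate on the plastic, and the temperature. Third, a blank therefore describes that whole combination.

Trouble arises when someone takes a blank as a statement about the sugar itself. Norovirus-like particles can miss a glycan on polyacrylamide that they bind on albumin, so specificity screens need both carriers, along with cold retests and natural glycans.

Here, however, the practical will use the same vials, particles and protocol. The combination being measured is exactly the one being predicted. Whether a blank comes from an inaccessible sugar, poor coating, a degraded reagent or true non-recognition, that vial will fail for the students too. Binding on another carrier or in the cold would put no colour in their wells.

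She should run the single plate at 37°C, keep the vials that give clear colour, and leave out any that stay at background.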